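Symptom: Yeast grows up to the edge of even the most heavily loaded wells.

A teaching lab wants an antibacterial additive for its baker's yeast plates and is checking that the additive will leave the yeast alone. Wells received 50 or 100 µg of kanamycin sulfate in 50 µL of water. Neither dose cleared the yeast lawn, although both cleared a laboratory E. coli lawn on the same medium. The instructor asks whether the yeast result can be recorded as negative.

Yes. Record no inhibition of this yeast at 50 or 100 µg per well under these conditions.

Blank wells at heavy loadings deserve more suspicion when the sample is a hydrophobic peptide delivered in organic solvent. With that kind of material, a zone present at a few micrograms can be missing at tens of micrograms. The effect is poorly characterized, but it justifies testing a thousandfold range or more before declaring such a peptide inactive.

Here the sample is a highly soluble aminoglycoside salt dissolved in water. It diffuses readily, and its zones on susceptible organisms grow with dose. The E. coli plate also shows that these very solutions are potent and move through this agar. There is no reason to search for hidden activity at lower doses, and the result fits kanamycin's selectivity for bacterial ribosomes.

Write down the strain, medium, doses, incubation conditions and control diameters. Then prepare the yeast plates with kanamycin at the usual working concentration, commonly 50 µg/mL, adding it once the autoclaved agar has cooled.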